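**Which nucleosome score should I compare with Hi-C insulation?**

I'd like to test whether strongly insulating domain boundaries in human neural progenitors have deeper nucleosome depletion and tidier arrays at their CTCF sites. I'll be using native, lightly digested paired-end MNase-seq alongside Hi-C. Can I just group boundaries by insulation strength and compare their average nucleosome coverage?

**Best answer**

Check what goes into that coverage first. CTCF sites can produce central fragments near 122–137 bp, which spill into the standard 130–200 bp window. Your depletion score could then partly measure a particle you haven't identified.

For each insulation group, plot fragment length against distance to the motif. If a central cluster intrudes, score the arrays from roughly 162–188 bp fragments and treat the center as a separate variable. Don't score the long-fragment gap as depletion, since that cutoff might hide fragile nucleosomes. Evidence is divided between labs over whether the center is factor or nucleosome, so test yours with H3 ChIP at light and heavier digestion and CTCF ChIP in matching progenitors.

Is the split guaranteed to work? No. Those ranges describe averaged profiles of just one iPSC line and its neural progenitors. Adjust them to your plot and confirm that the arrays resolve from the center.

Without overlap, use your normal window. With it, compare insulation against the two signals separately.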